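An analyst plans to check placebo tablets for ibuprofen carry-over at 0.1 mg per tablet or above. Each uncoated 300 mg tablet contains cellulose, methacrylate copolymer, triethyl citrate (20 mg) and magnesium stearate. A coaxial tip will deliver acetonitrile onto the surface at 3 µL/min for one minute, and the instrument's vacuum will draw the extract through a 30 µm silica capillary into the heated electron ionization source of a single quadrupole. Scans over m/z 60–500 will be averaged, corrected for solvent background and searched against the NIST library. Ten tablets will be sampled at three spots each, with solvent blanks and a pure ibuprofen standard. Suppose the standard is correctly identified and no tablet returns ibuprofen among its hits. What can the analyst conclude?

Your standard reaches the source as pure ibuprofen, whereas anything from a tablet arrives together with everything else acetonitrile extracts. The capillary provides no separation. Cellulose is insoluble and the polymer is essentially involatile, but triethyl citrate dissolves readily, vaporises and gives a strong electron ionization spectrum. At 20 mg against 0.1 mg, it is in 200-fold excess by mass at your limit.

If the two extract and respond roughly alike, ibuprofen supplies about 0.5% of their combined signal. It would need enrichment of very roughly a hundredfold to compete in a whole-spectrum search. A concentrated surface speck might manage that, but dispersed carry-over would not. The averaged spectrum will be dominated by triethyl citrate, notably m/z 157, with ibuprofen's ions at 161, 163 and 206 appearing as minor peaks at best. Subtracting the solvent blank cannot remove a plasticiser that the blank never contained, so the search will probably return triethyl citrate or related esters whether or not ibuprofen is present.

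Recovery also differs from the standard. Each spot receives only 3 µL and samples a small patch of surface, so drug within the tablet or between spots is largely missed. Nothing in the plan relates that signal to milligrams per tablet.

The analyst can conclude only that the instrument identifies pure ibuprofen. The negative searches do not show that carry-over is below 0.1 mg, because tablets at that level would very likely give the same result. I would extract whole tablets and use LC-UV, LC-MS or GC-MS to separate ibuprofen from the plasticiser, confirming recovery with placebo spiked at 0.1 mg per tablet. Monitoring selected ibuprofen ions might make the direct method a usable screen, but only if it reliably distinguishes clean placebos from tablets made with that amount.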